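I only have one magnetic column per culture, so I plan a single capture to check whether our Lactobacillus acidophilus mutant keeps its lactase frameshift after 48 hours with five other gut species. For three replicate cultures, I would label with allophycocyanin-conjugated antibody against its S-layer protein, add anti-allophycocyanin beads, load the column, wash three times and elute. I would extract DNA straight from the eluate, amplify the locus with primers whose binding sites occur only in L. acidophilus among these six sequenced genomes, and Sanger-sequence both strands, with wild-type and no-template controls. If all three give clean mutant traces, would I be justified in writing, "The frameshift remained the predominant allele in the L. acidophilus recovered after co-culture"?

The claim concerns the majority allele in the recovered cells, so the test is whether any step could produce clean mutant traces from an eluate in which most L. acidophilus had lost the frameshift.

The antibody selects for S-layer display as well as species, and it may agglutinate cells and trap neighbours. Cells with an altered S-layer could therefore escape, but the sentence is already restricted to those recovered. Trapped or cross-reacting species could survive a single column, but their genomes lack the primer sites, so they add DNA without adding a competing sequence.

Allophycocyanin and the beads both enter the extraction. Allophycocyanin is fluorescent, but it is a protein, and extraction, dilution into the PCR and product clean-up separate it from the sequencing detector. Iron-containing beads could reduce DNA yield or inhibit the polymerase. Neither effect distinguishes between alleles, and serious inhibition would give a weak or failed reaction.

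DNA from dead inoculum cells could also be captured. It would matter for a claim specifically about viable or growing cells, but the sentence makes no such claim.

Finally, Sanger sequencing can miss a minority allele below roughly 15–20%. Rare revertants therefore remain possible, whereas a revertant majority would be evident, since an insertion or deletion shifts the downstream trace. Reading both strands guards against a miscall, the wild-type control shows that the alleles are distinguishable, and a blank no-template control addresses reagent contamination.

None of these effects undermines the wording. With clean mutant traces from all three cultures and the expected control results, the sentence is justified, and the single capture can proceed as planned.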